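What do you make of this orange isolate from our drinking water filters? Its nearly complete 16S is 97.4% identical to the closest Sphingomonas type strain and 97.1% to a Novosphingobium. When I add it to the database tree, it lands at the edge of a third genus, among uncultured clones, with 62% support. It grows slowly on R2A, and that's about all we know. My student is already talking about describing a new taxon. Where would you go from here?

I'd sequence the genome. It's a plausible new species in Sphingomonadaceae, since 97.4% is well below the usual 98.7% threshold, but 16S separates these genera poorly and 62% support settles nothing.

- Restreak for purity, freeze glycerol stocks, and recheck the sequence in EzBioCloud for recently described relatives.
- Aim for at least 50-fold coverage, then run GTDB-Tk and TYGS. ANI below 95 to 96% and digital DNA hybridization below 70% against the nearest type strains support a new species.
- Decide the genus from a core-gene tree including the type species of all three genera, supported by amino acid identity.

If novelty holds, your student can start phenotypic comparisons with the closest type strains. Begin deposits in two collections in different countries early, because valid publication requires them and they take months.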